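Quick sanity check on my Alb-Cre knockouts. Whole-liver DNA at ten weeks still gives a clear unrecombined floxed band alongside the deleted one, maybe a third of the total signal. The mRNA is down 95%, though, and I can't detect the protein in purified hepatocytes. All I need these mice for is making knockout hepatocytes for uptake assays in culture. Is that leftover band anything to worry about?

No, that band is what you should expect. Alb-Cre deletes in hepatocytes and often in bile duct cells, but the endothelial, Kupffer, stellate and blood cells keep their floxed alleles. Those cells contribute a substantial share of liver DNA, so a third of the signal is entirely plausible with complete hepatocyte deletion. Endpoint PCR is also only roughly quantitative, because the two products amplify with different efficiencies.

The 95% drop in mRNA and the absence of protein in purified hepatocytes are the results that matter, and recombination with this driver is normally essentially complete by six weeks or so. I'd go ahead with the uptake assays.

Use Cre-negative floxed littermates as controls, ideally isolated on the same day. Two or three washes at 50 g for about two minutes will leave most nonparenchymal cells in the supernatant, which is useful because Kupffer and endothelial cells take up some substrates avidly. Match viability and plating density between genotypes, and assay within about a day, since many uptake transporters decline quickly in culture. Saving a pellet from each prep will let you confirm the knockout for the cells you actually assayed.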